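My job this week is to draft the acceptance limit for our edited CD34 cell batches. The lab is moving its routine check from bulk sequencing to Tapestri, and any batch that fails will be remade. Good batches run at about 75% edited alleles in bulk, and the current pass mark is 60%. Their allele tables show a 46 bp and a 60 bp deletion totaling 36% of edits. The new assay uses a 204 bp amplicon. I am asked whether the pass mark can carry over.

What would a good batch score on the new assay? I cannot assume 75% merely because the primers sit outside the edits. Deletions past about 40 bp can be badly underrepresented in droplet data from short amplicons. Ours would give 158 and 144 bp products, and I distrust anything much below 170 bp.

If those alleles are read as unedited, I get 0.75 × (1 − 0.36) = 48%, which is just our small indels. If they are left out altogether, I get 0.48 / (1 − 0.75 × 0.36), or about 66%. I should plan around 48%, and at that level we would be throwing away good batches.

Simply lowering the limit would be unsound too. These are rough forecasts from sparse evidence, and bulk PCR has biases of its own.

I will recommend keeping acceptance on bulk while we put retained samples through both assays and compare allele frequencies by deletion length. A shortfall limited to the two big deletions would point to the assay. In that case I will try a longer amplicon whose reads still reach the cut, though that remedy is unproven.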